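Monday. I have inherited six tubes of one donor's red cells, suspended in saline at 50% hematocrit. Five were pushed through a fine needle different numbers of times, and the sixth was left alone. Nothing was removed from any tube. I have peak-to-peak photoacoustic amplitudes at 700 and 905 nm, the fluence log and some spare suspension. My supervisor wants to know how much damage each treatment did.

My first instinct is that the signals should match, since shearing only moves hemoglobin out of cells. That reasoning fails in suspensions this dense. Near-infrared amplitude declines as cells rupture, and apparent hemoglobin loses roughly one percent per percent lysed. The sixth tube is therefore my essential baseline.

I will confirm that the geometry stayed fixed and divide each amplitude by fluence and gain. Solving P = εHb·a + εHbO2·b at both wavelengths, with tabulated extinction coefficients, gives apparent hemoglobin T = a + b. Calling the sixth tube's value T0, I get lysis from 1 − T/T0 and intact hematocrit from 50% × T/T0. A wavelength ratio would tell me little, because the shared loss mostly cancels.

The formula tends to overstate heavier damage. I will fully lyse and clarify some spare suspension, blend it with intact suspension to cover 0–30% lysis, and correct my estimates with that curve. An independent hemoglobin assay will show whether clarification lost any pigment. The relationship has had little testing, so I will also compare against spun hematocrits.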